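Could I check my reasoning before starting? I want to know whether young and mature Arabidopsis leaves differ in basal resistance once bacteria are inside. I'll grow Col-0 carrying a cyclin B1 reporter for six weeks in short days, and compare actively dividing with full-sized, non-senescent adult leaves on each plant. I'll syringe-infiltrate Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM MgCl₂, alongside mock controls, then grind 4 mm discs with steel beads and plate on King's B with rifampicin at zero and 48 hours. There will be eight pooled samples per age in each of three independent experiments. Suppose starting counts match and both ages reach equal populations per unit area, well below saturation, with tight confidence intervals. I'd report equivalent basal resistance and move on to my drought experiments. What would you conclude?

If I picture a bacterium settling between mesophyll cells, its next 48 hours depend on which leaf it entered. They also depend on what it does to that leaf. DC3000 releases coronatine, which dampens salicylic acid defences. Would a better-defended leaf still hold it back?

Your controls cannot answer that. Mock leaves contain no pathogen, starting counts verify delivery, and the reporter verifies leaf stage. An unsaturated endpoint excludes a ceiling, while replication only sharpens the estimate. Every infected leaf still meets the same defence-suppressing strain, and bypassing stomata does not stop coronatine acting inside.

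Logic takes me only as far as that risk. A small amount of experimental data indicates that the masking can be complete, with equal wild-type populations but more growth of a coronatine-deficient mutant in young leaves. Not every laboratory finds the same, so it needs checking under your conditions.

I would conclude only that wild-type DC3000 grows equally. Add an existing coronatine-deficient mutant beside its parent at OD600 0.0002, keeping your two sampling times, eight samples per age and three experiments for each strain. Test whether the age difference depends on strain, and claim comparable resistance only if the mutant also grows equally.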